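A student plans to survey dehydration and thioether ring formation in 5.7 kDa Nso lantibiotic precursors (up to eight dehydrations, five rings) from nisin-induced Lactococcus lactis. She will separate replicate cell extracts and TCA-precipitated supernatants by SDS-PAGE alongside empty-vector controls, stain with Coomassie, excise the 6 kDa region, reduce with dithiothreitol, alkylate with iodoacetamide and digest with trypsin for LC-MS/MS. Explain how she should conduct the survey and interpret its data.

I start with what the masses can reveal. Each dehydration removes 18.011 Da, whereas ring closure changes nothing. Rings must therefore be inferred from cysteine availability: a free cysteine gains 57.021 Da with iodoacetamide, while one in a thioether does not, and dithiothreitol will not open that ring.

Could modified precursors miss the excised band? Eight dehydrations remove only 144 Da, about 2.5% of the mass. Rings may alter mobility somewhat, but excluding a form would require a shift beyond the whole slice. With small peptides running as broad bands, I think that is unlikely for a generous cut. Leader-cleaved products would be a separate, smaller population.

I also wonder whether handling could distort the ring count. Incomplete alkylation can mimic a ring, and at alkaline pH dehydroalanine can react with dithiothreitol or a nearby cysteine. These reactions could affect individual assignments, but brief, mild treatment should preserve the overall pattern, and adducts and alkylation efficiency can be checked in the same data.

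I would have her proceed, using a Tricine gel, cutting roughly 4 to 8 kDa from every lane even where staining is faint, and keeping reduction short before adding excess iodoacetamide. She should search with variable serine and threonine dehydration, variable carbamidomethylation, methionine oxidation, and acrylamide and dithiothreitol adducts. Several missed cleavages should be allowed because rings hinder trypsin. Cysteine peptides from host proteins will show whether alkylation was complete, and induced empty-vector samples will identify background, including the added nisin.

For each core peptide, she should count water losses and capped cysteines. An uncapped cysteine, with an accompanying dehydration and suppressed fragmentation across the proposed span, supports a ring, though not necessarily its enzymatic origin. She can then compare forms between extracts and supernatants, treating intensities as semiquantitative and undetected peptides as unassessed. Leader peptides alone establish expression but not modification.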